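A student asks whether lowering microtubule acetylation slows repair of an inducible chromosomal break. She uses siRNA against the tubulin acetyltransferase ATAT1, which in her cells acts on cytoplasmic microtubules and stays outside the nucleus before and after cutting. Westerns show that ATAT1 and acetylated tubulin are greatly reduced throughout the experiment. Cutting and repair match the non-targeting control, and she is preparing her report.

1. When can a convincing western mislead in a repair experiment?

It can mislead when the protein works at the break, where a small remaining pool may suffice. Local occupancy and substrate marks must then be followed over time.

2. Does that concern apply here?

It does not, because ATAT1 acts in the cytoplasm of these cells. Acetylated tubulin already reports its activity where it works.

3. What should she conclude?

She can report, without chromatin measurements, that greatly reducing microtubule acetylation did not detectably slow repair of this break.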